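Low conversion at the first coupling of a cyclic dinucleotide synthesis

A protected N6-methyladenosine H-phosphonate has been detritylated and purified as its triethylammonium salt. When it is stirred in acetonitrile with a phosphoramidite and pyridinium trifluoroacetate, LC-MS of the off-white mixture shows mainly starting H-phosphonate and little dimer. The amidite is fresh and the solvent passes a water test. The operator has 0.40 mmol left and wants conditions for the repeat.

The likely cause is that the H-phosphonate never fully dissolved. Look for haze, powder or gum in the flask. Adding more pyridinium trifluoroacetate or switching to ethylthiotetrazole is a natural response, but neither addresses undissolved starting material.

Restore the dichloroacetic acid and pyridine treatment immediately before coupling. It seems redundant once the DMT group is off, yet it can both improve solubility and make added activator unnecessary. After making sure that the other protecting groups are compatible with the acid, proceed as follows.

1. Dissolve the remaining 0.40 mmol in 4.8 mL of dichloromethane and add 72 µL of water.
2. Add 4.8 mL of 6% dichloroacetic acid in dichloromethane, roughly 9 equivalents, and stir for 10 minutes.
3. Add 0.58 mL of pyridine, roughly 18 equivalents.
4. Concentrate, and chase with three portions of anhydrous acetonitrile. Use the residue as it is. A wash or column could bring back the triethylammonium form or take away the pyridinium dichloroacetate that is thought to activate the amidite.
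5. Redissolve in 1.0 mL of anhydrous acetonitrile. If solid persists, stop and resolve that before spending any amidite.
6. Add 0.52 mmol of phosphoramidite in 3.0 mL of acetonitrile. Allow 10 minutes at room temperature, adding no activator.
7. Examine an aliquot by phosphorus NMR. Coupled material gives a phosphite triester signal close to 140 ppm and keeps its H-phosphonate signal at roughly 0–6 ppm.
8. Treat with 1.2 mmol of tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize as normal.

The treatment may work by forming the H-phosphonic acid, but the species present after pyridine addition is not known. Support for the remedy is limited and qualitative, so no particular gain in yield can be promised. To test the diagnosis, shake a few milligrams of untreated salt with enough dry acetonitrile to make 0.1 M. If it dissolves easily, investigate other causes. Co-solvents such as pyridine or dichloromethane have not been established as substitutes.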